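Dear colleague in training,

Yeast's ADH2 promoter is meant to switch production on when glucose runs out. It is strong in ethanol-grown cells, yet weak when minimal-medium cultures turn to their own ethanol, possibly because glucose exhaustion limits protein synthesis. How cells reached a condition can matter as much as the condition itself.

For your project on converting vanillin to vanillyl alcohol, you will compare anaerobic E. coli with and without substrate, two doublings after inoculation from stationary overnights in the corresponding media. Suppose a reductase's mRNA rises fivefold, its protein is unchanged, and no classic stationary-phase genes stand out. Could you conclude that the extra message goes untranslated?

Like the yeast, your cells have recently left a spent culture, and its effects may linger. For you, however, the likely remnant is stable protein. The untreated overnight accumulates acetaldehyde and can induce aldehyde reductases more strongly than the treated one, which removes its vanillin. You might dismiss an enzyme that is being made briskly.

Your result could thus mean that the control inherited enough reductase to hide induction. This isn't established, but neither matched media nor quiet stationary-phase genes excludes it. Report transcript induction without a detectable protein difference after two doublings, naming carryover as plausible. Then measure the reductase in both overnights and resample after about eight exponential doublings, replenishing vanillin. Carryover predicts that the protein ratio will approach the transcript ratio.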